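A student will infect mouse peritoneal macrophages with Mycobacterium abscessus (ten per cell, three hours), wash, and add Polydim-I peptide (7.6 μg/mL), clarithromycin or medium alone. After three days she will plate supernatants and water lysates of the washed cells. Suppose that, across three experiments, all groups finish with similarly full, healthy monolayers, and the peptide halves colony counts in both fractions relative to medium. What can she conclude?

Let's start with what else could halve a colony count. A membrane-active peptide could kill or loosen macrophages, and the wash would then carry their bacteria away. We would need to lose something like half the infected cells, and we would expect thinner monolayers and probably more bacteria in the supernatant. Instead we have equally full, healthy monolayers and fewer colonies in both fractions, so neither cell loss nor redistribution fits.

Next we follow the peptide through harvesting. Could it keep acting in the water lysate or on the agar, or clump bacteria so that several make one colony? Water can enhance the activity of cationic peptides, but we start with only 7.6 μg/mL, expose it to cells and their proteases for three days, wash, and then dilute for plating. Little should remain active. Water itself is well tolerated by mycobacteria and is used in every group. M. abscessus does clump, but the peptide would have to double the average clump size in both the medium and the washed-cell lysate, which is a less likely explanation than fewer bacteria.

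Finally, the first wash leaves some bacteria outside the cells, and the medium supports their growth. Over three days they can multiply and be taken up, while intracellular bacteria can escape. The two fractions are therefore connected, and a peptide acting outside the cells could lower both. That limits what we can say about where it acts, but the reduction would still be real.

She can conclude that Polydim-I at this dose reduces the culturable M. abscessus burden in infected macrophage cultures by about half, or 0.3 log, including the cell-associated burden, without evident damage to the monolayer. That is a modest effect, which she can compare with clarithromycin. Distinguishing killing from slower growth would need a count at the start of treatment, and direct action inside macrophages would need a separate test.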